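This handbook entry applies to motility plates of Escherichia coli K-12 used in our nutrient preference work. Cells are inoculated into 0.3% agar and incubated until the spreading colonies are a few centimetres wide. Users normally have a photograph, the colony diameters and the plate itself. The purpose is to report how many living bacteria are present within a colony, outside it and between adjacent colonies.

Count the clear regions directly. Do not calculate them from a broth visibility threshold and an exponential decline, because hazy agar can hide cells and swimmers may precede the visible front. In Bradyrhizobium diazoefficiens, that shortcut can be about 100-fold low, since clear agar can hold around 10⁷ CFU/ml at 4 mm out and 10⁸ between colonies. These single-strain guides cannot be assumed for E. coli, so establish your own.

1. Incubate an uninoculated plate alongside the others. It provides the blank, which transparent agar near a colony cannot safely do.
2. Mark the centre, the edge, any gap and several measured distances outside. Extend a pilot series until counts become undetectable, because one outer point says little about the population's reach.
3. Collect from the outside inward with fresh tips. This keeps dense material out of sparse samples.
4. Transfer 100 µl of agar into 900 µl of sterile diluent. Vortex for 30 seconds, shake for 10 minutes and vortex again to release cells from the gel.
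5. Spot triplicate 20 µl drops at total dilutions of 10⁻² through 10⁻⁶, adding 10⁻⁷ and 10⁻⁸ for turbid material. The wide range protects against unexpectedly crowded samples. Narrow it only after the pilot.
6. Count after overnight growth, before colonies merge. Slow growers such as Bradyrhizobium need about five days.
7. Divide mean colonies per drop by the product of 0.02 ml and the total dilution to obtain CFU/ml of agar. Include the first transfer in the dilution, or the answer will be ten times too small.
8. Check surprising counts by looking for fluorescently tagged cells in the clear agar. Seeing them in place distinguishes residents from carryover.
9. Use live/dead staining and transfer to fresh medium before reporting killing in a gap. Suppressed but viable cells can leave it looking empty.

Repeat the pilot whenever the species, agar strength or colony age changes.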